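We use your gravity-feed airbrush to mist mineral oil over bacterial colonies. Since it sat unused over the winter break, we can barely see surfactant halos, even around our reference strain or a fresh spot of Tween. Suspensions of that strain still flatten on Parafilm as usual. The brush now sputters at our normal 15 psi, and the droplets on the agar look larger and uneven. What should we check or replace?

Most likely, old oil and dust have partly blocked the nozzle, so clean the brush before replacing anything. The failed Tween control and normal Parafilm result point to the spray, and halos are hard to see without a fine, even mist.

Empty the cup, remove the needle and nozzle, and soak the metal parts in mineral spirits or isopropanol for 15 to 30 minutes, keeping rubber seals out. Clear the nozzle and air cap with a soft bristle or dental paper point, rinse with isopropanol, and let them dry. Avoid detergent and commercial airbrush cleaners, which can leave surfactant behind. Reassemble with the needle gently seated and refill with fresh light mineral oil at room temperature, since cold or heavy oil atomizes poorly.

If it still sputters, suspect an air leak or damaged tip. Bubbling in the cup after cleaning usually means a loose cap, failed nozzle seal or split nozzle. Snug the cap and inspect the parts under magnification, then replace any cracked seal, flared nozzle or bent needle with the matching size. Go gently, because nozzle threads shear easily.

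The other candidate is the air supply. Watch the gauge while spraying, as it can show 15 psi at rest and sag under flow. If it drops, check the hose connections and regulator. Then blow air through the empty, dry brush onto a mirror. Water spots mean the tank and moisture trap need draining. Borrowing another brush is the quickest way to separate these faults, since a good mist on your line clears the air supply.

Before using real samples, let 2 µL of 1% Tween soak into a fresh plate, spray from your usual distance, and look under oblique light. Start each pass off the plate so the first spits miss it. If the mist stays coarse at 20 psi with good air, replace the brush and use Parafilm meanwhile, bearing in mind that it misses weaker producers.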